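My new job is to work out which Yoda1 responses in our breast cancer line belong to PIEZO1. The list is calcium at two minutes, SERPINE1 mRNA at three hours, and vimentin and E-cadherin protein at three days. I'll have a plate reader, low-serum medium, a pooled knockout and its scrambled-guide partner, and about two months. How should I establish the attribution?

These readouts share a stimulus but span very different lengths of exposure. Showing that the first needs the target says little about the last, because a chemical left on cells may gradually engage other pathways.

The shortcut would be to test the knockout on calcium and let the other three inherit the verdict. That could only exaggerate what PIEZO1 does, and I'd have no data to reveal the error.

Yoda1's late effects are often fully dependent, but a calcium-silent pool can lose much of its early transcript response while keeping a good part of its protein response. Nobody knows why labs get different answers, so each of my endpoints gets its own test.

I'll treat both lines side by side at three doses, with vehicle at every harvest, on at least three independent occasions. Calcium gets rechecked at each passage, and EGF will test whether the markers can still move. For each endpoint, I'll estimate what fraction of the control's log response the knockout keeps. I'll also start isolating clones now, since pools can hide functional cells, and I'll need validated nulls before calling anything off-target.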